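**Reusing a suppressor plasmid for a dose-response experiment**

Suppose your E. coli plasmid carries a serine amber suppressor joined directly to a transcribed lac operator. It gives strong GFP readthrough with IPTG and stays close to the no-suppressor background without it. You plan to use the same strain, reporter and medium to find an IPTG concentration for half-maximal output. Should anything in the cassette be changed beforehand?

**Assessment.** No repair is called for. An operator transcribed onto the front of a suppressor can silence it, the known example being supP under LldR control. A hammerhead ribozyme cutting at the start of the tRNA corrects that case, and is the default for new fusions with no performance record. Your plasmid, however, already gives strong readthrough that shuts off properly under the conditions you will use. It therefore makes enough working tRNA, and rebuilding it would only cost time.

**Procedure.** Dilute a starter culture into a series of IPTG concentrations, running from none to full induction. Include the reporter strain without suppressor, along with wells of medium alone. Read all cultures at a comparable growth stage, subtract the medium blanks and calculate fluorescence per optical density. Repeat from independent colonies.

Plot the normalized signal against concentration, and locate the dose halfway between the uninduced level and the plateau. If the rise falls between two neighboring doses, add concentrations in that interval.

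**Action.** Run the titration with the existing direct fusion.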